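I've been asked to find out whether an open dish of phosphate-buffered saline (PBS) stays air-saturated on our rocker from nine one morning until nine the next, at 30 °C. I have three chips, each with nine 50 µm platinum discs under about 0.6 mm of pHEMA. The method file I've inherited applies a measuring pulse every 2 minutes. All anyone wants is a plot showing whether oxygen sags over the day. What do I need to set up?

The signal from these chips depends on how often I pulse them. In air-saturated buffer, a pulse every 2 minutes makes it swell by around two thirds in a day. That would look like extra oxygen and could hide the very sag I'm looking for.

So the inherited timing has to go. Hourly readings give about a twentieth of the drift, and 25 points are plenty for this plot. The chips take more than half an hour to respond fully anyway.

I'll start soaking them in PBS at least a day ahead. Each reading will be 20 seconds at −0.5 V against Ag/AgCl, with the last 5 seconds averaged. The currents will be negative, so I must remember that a sag in oxygen moves the trace towards zero.

I'll also read each chip in freshly aerated PBS at 30 °C before and after, to put its net change beside the plot. Today's jobs are to get the chips soaking and change the file from 2 minutes to 60.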